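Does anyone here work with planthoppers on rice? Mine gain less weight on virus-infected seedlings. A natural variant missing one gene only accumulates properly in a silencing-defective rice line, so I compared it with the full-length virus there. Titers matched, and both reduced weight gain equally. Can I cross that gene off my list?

Not yet. The rice mutation could change why hoppers grow badly, so equal weights might hide deterrence under one virus and toxicity under the other.

Test both viruses and mocks in both lines. Measure phloem ingestion by electrical penetration graph, and growth after transfer to healthy normal rice, against each line's identically handled mocks. Feeding less and then recovering suggests deterrence, while feeding at least normally without recovering suggests toxicity. Other outcomes are ambiguous.

If the variant reproduces the mechanism of full-length virus in normal rice, the gene isn't needed to trigger it. This reasoning rests on limited aphid evidence, so establish the patterns in your hoppers.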